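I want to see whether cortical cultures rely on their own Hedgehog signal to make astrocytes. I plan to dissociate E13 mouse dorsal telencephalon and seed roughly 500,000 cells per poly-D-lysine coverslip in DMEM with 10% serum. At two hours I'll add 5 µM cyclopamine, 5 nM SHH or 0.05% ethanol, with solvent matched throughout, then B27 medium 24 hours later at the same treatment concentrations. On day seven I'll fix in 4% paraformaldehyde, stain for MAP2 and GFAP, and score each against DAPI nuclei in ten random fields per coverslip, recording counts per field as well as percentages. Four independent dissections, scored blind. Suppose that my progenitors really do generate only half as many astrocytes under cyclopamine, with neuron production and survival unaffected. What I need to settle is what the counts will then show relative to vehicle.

Let's start with what we put on the coverslip. At E13 we have many progenitors, some post-mitotic neurons and essentially no astrocytes. Could those existing neurons hide the effect? Suppose, roughly, that they make up a third of the plated cells. They would dilute a change in neuron production, but we have stipulated that there is none. They also add equally to both arms and contribute nothing to the GFAP count, so virtually every astrocyte we score was made in culture.

Next we can check the denominator, using illustrative numbers. Say a vehicle field holds 500 nuclei, with 300 neurons, 50 astrocytes and 150 other cells. Cyclopamine leaves 25 astrocytes. If the missing cells are never born, we have 475 nuclei, so GFAP falls from 10% to 5.3% while MAP2 rises from 60% to 63%. If they remain as unlabelled progenitors, we get 5% and 60%. Even starting from 30% astrocytes, we would see a fall to about 18%. The denominator softens the drop only modestly, and our counts per field expose that.

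Could we run short of time to make astrocytes? Seven days takes us to roughly the equivalent of birth, when astrocyte production is getting under way, and dense culture with early serum exposure favours it. On a 12 to 13 mm coverslip we seed roughly 4,000 cells per square millimetre, or several hundred per typical field. Even if only 3% of 500 cells are GFAP-positive, ten fields give us about 150 against 75, which is readily countable.

So we should see about half as many GFAP-positive cells per field under cyclopamine, with the GFAP percentage at half the vehicle value or slightly above. MAP2-positive cells per field should be unchanged. Total DAPI counts will be unchanged or modestly lower, and any small rise in the MAP2 percentage will reflect that smaller total, with no extra neurons made.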